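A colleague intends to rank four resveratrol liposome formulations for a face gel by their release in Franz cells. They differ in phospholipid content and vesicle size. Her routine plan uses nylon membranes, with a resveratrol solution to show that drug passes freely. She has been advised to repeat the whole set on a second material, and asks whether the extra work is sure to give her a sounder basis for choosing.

Yes, it will show whether her results depend on which of the two membranes she uses, and her routine plan cannot do that. It will not identify the cause of a disagreement or exclude a bias that both materials share.

Without it, she could credit a liposome with sustained release that the membrane helped produce. The established case is ethanolic quercetin vesicles with a 50% ethanol receptor. Nylon and PTFE pass the dissolved drug at much the same speed, but one lipid-rich formulation is about three times slower on nylon and moves from the top of the ranking to the bottom. Whether resveratrol behaves similarly is an open question, and a fast solution control does not answer it.

She should proceed as follows.

1. Select two materials of equal pore size that are compatible with her medium, such as nylon and a suitable PTFE, and wet both fully.
2. Run all four formulations and the solution in replicate on each, under identical conditions. This step matters most. The formulation with the most lipid must be included, and agreement for a lean one does not excuse omitting any other.
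3. Plot cumulative release per unit area against time, correcting for sampling. Read the rate from the linear slope and the lag from where that line meets the time axis.
4. Cut each used membrane into pieces, sonicate in 1 mL of ethanol for 15 minutes and assay the retained resveratrol. Keep nylon filters out of this preparation.
5. Check the receptor fluid for lipid.

If the materials agree and retention is low, she can stay with nylon. If they differ by more than replicate scatter, she should adopt the one with low retention and shorter lags, as long as it lets no lipid through. If neither qualifies, she should test another material, then rank all four formulations on the one that passes.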